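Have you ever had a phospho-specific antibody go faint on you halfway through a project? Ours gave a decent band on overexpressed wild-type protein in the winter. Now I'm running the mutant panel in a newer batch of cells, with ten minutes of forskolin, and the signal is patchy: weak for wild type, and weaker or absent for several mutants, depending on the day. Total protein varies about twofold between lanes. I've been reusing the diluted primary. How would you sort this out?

I don't have bench experience of my own, but this is a common problem, and my first suspect is the reused primary. Diluted antibody weakens with use and storage, and because wild type has faded too, I wouldn't interpret the mutants yet.

Run duplicate halves of one gel with unstimulated and stimulated wild type, plus winter lysate if any remains at −80 °C. Probe one half with the old dilution and the other with fresh antibody. Also blot for phospho-CREB or phospho-PKA substrates to check the stimulation.

- If fresh antibody restores the band, make it fresh each time, starting at 1:1,000 or your winter dilution in 5% BSA in TBST, overnight at 4 °C.
- If winter lysate works but the PKA readout is weak in the new cells, suspect the forskolin or the cells. Try fresh forskolin at 10 to 25 µM with 100 µM IBMX over 5 to 30 minutes, and thaw an earlier passage if needed.
- If PKA responds but your site stays faint, check expression of your protein and phosphate loss during harvest. Lyse straight into hot SDS buffer, or work on ice with fresh phosphatase inhibitors, staggering dishes so each gets the same stimulation time.
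- If winter lysate fails even with a fresh dilution, try new secondary and substrate, then another antibody aliquot or lot.

The twofold variation could easily push a weak band below detection. Load matched amounts of your expressed protein, quantify phospho signal relative to the tag, and put the same wild-type reference on every blot. One large, aliquoted batch of stimulated lysate will serve for the whole project.

Mutations near the site can also damage the antibody's epitope, so a missing band needn't mean missing phosphate. Confirm those mutants on a Phos-tag gel blotted for the tag, with phosphatase-treated and serine-to-alanine controls. That is also your fallback if the antibody never recovers, though immunoprecipitating first may rescue a faint signal.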